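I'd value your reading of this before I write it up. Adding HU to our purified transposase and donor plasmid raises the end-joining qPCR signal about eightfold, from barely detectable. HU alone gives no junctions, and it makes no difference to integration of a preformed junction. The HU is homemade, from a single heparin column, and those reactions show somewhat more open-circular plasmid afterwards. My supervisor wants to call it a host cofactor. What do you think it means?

The stimulation may well be real, but I wouldn't call HU a cofactor until you have excluded a contaminating nuclease. Nucleases can accompany HU through a single heparin column, and the extra open circle is what one would produce. Nicking could bypass a slow cleavage step or relax the donor into a better substrate, and with such a low baseline very little would be needed. Your controls don't exclude this, because joining would still need transposase and integration may not need that help. With a copy-out/paste-in transposase, supercoiling can even hinder end joining in the donor while favouring integration in the target.

The other good explanation is that HU bends the DNA and helps the ends pair, as it does in Mu transposition. The extra open circle could then be a true intermediate, since more transposase cleavage would also relax the plasmid.

To tell them apart, incubate supercoiled plasmid with the HU alone in your magnesium buffer, at the working concentration and five times that, alongside a buffer control. Treat with SDS and proteinase K before running the gel. Nicking without transposase means contamination, whereas nicking that needs both transposase and its ends favours an intermediate.

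Then test whether the contaminant matters. Repurify the HU by cation exchange and gel filtration, and see whether stimulation follows the HU peak or the nicking activity. HU from another lab is a good shortcut. Also replace HU with a DNase I titration giving a similar amount of open circle. If that stimulates joining, nicking is sufficient. HU is fairly heat stable, so activity surviving ten minutes at 80 °C is supportive, though some nucleases survive too.

Your enzyme may or may not be hindered by supercoiling, so compare supercoiled, topoisomerase-relaxed and linear donor, each with and without HU. Cut the linear one in the backbone before adding transposase, and linearize the others after stopping so that they amplify equally. If relaxed and linear donors give the high signal and HU adds nothing, your fraction is probably just relieving inhibition by supercoiling.

If clean HU still works, titrate it from about 10 nM to 1 µM, since excess can inhibit, and confirm the junction by sequencing. Then compare junction formation in wild-type and hupA hupB cells, remembering that the mutant also has altered supercoiling. A drop there, rescued by complementation, would justify "host factor". For now, I would write that "a partially purified HU fraction stimulates end joining about eightfold".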